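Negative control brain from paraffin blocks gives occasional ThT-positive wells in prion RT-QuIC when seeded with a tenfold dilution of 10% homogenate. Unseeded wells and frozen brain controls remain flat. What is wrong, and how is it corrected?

Most likely the seed is too concentrated. A tenfold dilution of 10% homogenate is 10⁻² tissue, where dewaxed brain can trigger sporadic aggregation of the substrate, though not in every laboratory. The flat unseeded and frozen controls point to the paraffin preparation.

Exclude prion carryover during sectioning first, since needless dilution can miss weak cases. Recut the negatives on a decontaminated microtome, trimming each block's face with a new blade and cutting the sample with another. Include a blank paraffin block.

Run old and recut preparations as dilution series on one plate. Late, scattered wells in both that vanish on dilution suggest a matrix effect. Reproducible positives confined to the old preparation, or a reactive blank, suggest contamination.

Clear debris with a brief spin at about 2,000 g. If the homogenate looks waxy, add another xylene wash, rehydrate through graded ethanol and rinse well in PBS.

Then titrate known positives, including weak ones, from 10⁻² to 10⁻⁸ in your usual seed diluent alongside paraffin negatives, ideally dozens, since a handful can miss sporadic reactions. Make calls at the one dilution that best separates them. Start with 10⁻⁴ tissue (1:1,000 of your homogenate), though the best value depends on tissue and substrate.

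At that dilution, average each sample's well maxima and set the threshold at the negatives' mean plus five standard deviations. Require an average above it and at least two of four wells rising. If only one rises, run four more and judge all eight. Check these settings on independent known blocks, and replace any control block that keeps reacting after a clean recut and dilution.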